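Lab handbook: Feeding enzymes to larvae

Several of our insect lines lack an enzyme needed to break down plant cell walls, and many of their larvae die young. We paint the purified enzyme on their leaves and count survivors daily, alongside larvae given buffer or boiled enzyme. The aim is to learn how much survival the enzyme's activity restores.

Survival reflects both catalysis and feeding. These larvae struggle to reach protein inside leaf cells, so even a trace on the surface can nourish them.

1. Expect boiled enzyme to rescue partly, because it remains food.
2. Add an equal-mass albumin group, because its advantage over buffer measures the protein benefit.
3. Size groups assuming both protein controls land midway, because halved gaps need roughly four times the larvae.
4. Estimate catalysis from active versus boiled enzyme, because both supply protein.

Supporting evidence is narrow, so pilot these controls in each line.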